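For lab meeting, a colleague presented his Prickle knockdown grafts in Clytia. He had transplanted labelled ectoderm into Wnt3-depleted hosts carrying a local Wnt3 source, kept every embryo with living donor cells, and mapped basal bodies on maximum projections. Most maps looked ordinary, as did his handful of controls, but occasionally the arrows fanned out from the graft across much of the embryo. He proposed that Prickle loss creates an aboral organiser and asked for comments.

Fans like these can form when transplanted tissue fails to settle into the host sheet. It stands out as a rosette ringed by elongated cells and behaves as an aboral pole, whose influence the host relays over long distances. No Prickle knockdown is required. Because this happens intermittently, his few controls could easily have missed it.

The essential repair is to assess integration first. He needs deep cortical actin stacks of uncompressed embryos, including more controls that differ only in the knockdown. Keeping basal bodies switched off, he should inspect side views and mark every graft showing a protrusion, a rosette, or a smooth boundary wrapped in elongated donor and host cells. Ungrafted epithelium supplies the normal height and elongation. Conclusions about Prickle must come from flush, unmarked grafts. Marked ones should be analysed apart and tallied by treatment, in case the morpholino impairs integration.

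He can then compute atan2(Δy, Δx) from each apical centroid to its basal body, a direction that is normally oral, listing offsets below 1 µm as unpolarised. Treating each embryo as one replicate, he should compare circular means and spreads for the graft and its oral, lateral and aboral surroundings. He should also log distance to the Wnt3 source, since his ordinary maps are uninformative if those grafts lay close to it.

Reversal alone settles nothing. Cells presenting their aboral sides to the graft all round, with polarity running smoothly across the boundary, suggest the artefact. Normal oral and lateral neighbours, with a detour and aboral reversal, resemble Strabismus or Flamingo loss.

The evidence for these signatures is thin, and strain is only a suspected cause. His organiser could be real if it appears around integrated grafts and not matched controls. It should then also appear in flat mosaics made by injecting morpholino with tracer into one blastomere at roughly the 16-cell stage.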